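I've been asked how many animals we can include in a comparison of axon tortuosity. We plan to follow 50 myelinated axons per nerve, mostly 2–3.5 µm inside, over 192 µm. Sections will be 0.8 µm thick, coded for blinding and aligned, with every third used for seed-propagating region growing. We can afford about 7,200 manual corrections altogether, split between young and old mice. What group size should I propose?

The group size depends on corrections per nerve, and that depends on a product: how many times a position is passed forward, and how often the pass fails. I can't reduce the first factor and assume that the second holds still. When the target is barely larger than its own unpredictable movement, a longer pass is much likelier to go astray.

That is probably why axons narrower than 4 µm respond so badly to skipping. If I applied the rough 0.8 µm rate of 0.05 stops per axon per image to just 80 images, I'd predict 200 corrections per nerve and propose 36 mice. But at triple spacing the failure rate grows more than threefold. We would exhaust our allowance after about eight nerves, with most of the animals used for nothing.

Tracing every section is the cheaper choice in corrections, even though tortuosity needs only paths. All 240 images give 50 × 240 × 0.05, or 600 per nerve, whereas every third would give about 1.45 times that, or 870. I'll provisionally propose six mice per group, traced at 0.8 µm. Since the rate has little evidence behind it, I'll measure ours on a short stretch of spare nerve, with the smallest axons in their true proportion, and redo the multiplication before any animals are ordered.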